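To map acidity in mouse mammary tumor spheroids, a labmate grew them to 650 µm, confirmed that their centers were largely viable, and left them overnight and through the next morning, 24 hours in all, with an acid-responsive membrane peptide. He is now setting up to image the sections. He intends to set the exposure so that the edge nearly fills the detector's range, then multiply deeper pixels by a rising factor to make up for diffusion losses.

The resulting map would probably have a saturated center, inflated further by a correction for fading that never occurred. With 2 µM pH-low insertion peptide (pHLIP) variant 3, a day is long enough for retention in acidic tissue to outweigh poor penetration. The edge should be only moderately bright, with a dip about 50-100 µm in and a far stronger signal in the core.

He should therefore set the exposure on the center of an equatorial section and drop the depth multiplier. He also needs sibling spheroids incubated with K-pHLIP, which cannot insert in response to acid and so reveals surface adsorption. After subtracting background, he should average each signal in 20 µm depth bins and mark as acidic the interior where only pHLIP rises. A rim that both peptides label does not qualify.

The evidence for this shape comes from a single colorectal line, so the control matters in mammary cells. If his cores are dim, varying incubation time and spheroid size will help separate poor delivery from weak acidification.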